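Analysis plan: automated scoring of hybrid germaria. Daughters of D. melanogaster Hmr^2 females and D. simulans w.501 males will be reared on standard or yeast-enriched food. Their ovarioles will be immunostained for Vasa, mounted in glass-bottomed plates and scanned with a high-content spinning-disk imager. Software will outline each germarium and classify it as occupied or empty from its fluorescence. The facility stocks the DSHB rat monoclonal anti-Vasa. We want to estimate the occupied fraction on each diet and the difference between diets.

The choice of antibody will affect this estimate more than any software setting. In this cross, the stocked monoclonal misses germ cells from the germarium through stage 3, including stem cells. An automated classifier will therefore call occupied germaria empty, just as a human observer would. Older egg chambers do stain, so a quality check based on signal anywhere in the well would pass those images.

1. We will use a rabbit polyclonal that recognizes both melanogaster and simulans Vasa. Ovaries will be fixed for 30 minutes in 3.7% formaldehyde and stained at 1:500.

2. Before scanning experimental plates, we will confirm that this antibody stains germaria of each parental species. An antibody that fails on either will not be used for scoring.

3. We will set exposure and classification thresholds on hybrid germaria, since these are the structures being judged. The same settings will apply to both diets.

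4. A subset will also be stained for alpha-spectrin and Traffic jam. Spectrosomes will identify stem cells and cystoblasts, branched fusomes will identify dividing cysts, and Traffic jam will identify somatic cells. We will use these images to check the software's calls independently of Vasa.

5. Each germarium will be imaged through its full depth. It will count as occupied if it contains specifically stained germ cells, and as empty if it has none in the validated antibody's channel.

6. We expect most germaria to be empty, even in the best-developed ovaries, because this cross has real germ cell loss. A high empty fraction alone will not be grounds for rejecting a plate.

7. Each female's ovarioles will occupy their own well. We will divide her occupied germaria by her total scored germaria, and compare diets using females as the replicates, with only the cross-reactive antibody's calls entering the analysis.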